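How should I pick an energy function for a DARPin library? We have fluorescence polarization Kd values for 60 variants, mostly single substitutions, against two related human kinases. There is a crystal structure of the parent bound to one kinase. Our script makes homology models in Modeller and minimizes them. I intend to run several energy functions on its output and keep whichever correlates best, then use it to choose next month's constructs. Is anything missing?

You are missing a second model builder. Your design finds the best function for Modeller's output, and could eliminate one that works much better on other structures. The difference can approach twofold in correlation. A close template and minimization do not rule this out, side-chain repair leaves the backbone where it was, and averaging preserves shared errors.

1. Reserve some variants for a final check.
2. Build about twenty models of every complex, including the parent, in Modeller and again in Rosetta. Use an identical template and identical minimization afterward. This step matters most.
3. Apply several fast functions to both sets, such as FoldX, statistical potentials and MM-GBSA, keeping the preparation each requires. Average within each complex and correlate with ΔG = RT ln Kd.
4. Plot correlation against the number of models averaged, bootstrapping models for error bars. Ten often give most of the benefit, but build more if the curve has not flattened. Calculate pairwise heavy-atom RMSD to see whether one builder samples more narrowly.
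5. Inspect each kinase alone before combining them, since target-dependent offsets can distort or invert a pooled correlation.
6. Find your noise ceiling. Add independent Gaussian noise, sized to your assay's error in ΔG, to two copies of the measurements. Correlate the copies, repeat many times and average.
7. Rank the builder and function pairs, bootstrap over variants to compare them, and verify the best on your reserved set. Use that same pair for the library.

Do all this before turning to molecular dynamics, which is expensive, or refitting energy weights, which needs training data and can give unphysical values.

Support for the builder effect comes from limited antibody work, so let your own comparison establish its size for DARPins. Both builders assume the parent's binding orientation, and variants that reorient may need docking. Even a good pair will misrank plenty of constructs, so order a broad set.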